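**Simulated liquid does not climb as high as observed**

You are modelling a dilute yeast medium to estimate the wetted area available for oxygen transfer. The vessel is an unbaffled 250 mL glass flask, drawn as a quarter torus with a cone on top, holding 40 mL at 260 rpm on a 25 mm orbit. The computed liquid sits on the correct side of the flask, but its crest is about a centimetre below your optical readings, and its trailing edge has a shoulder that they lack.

**Likely cause.** A quarter torus ends vertically while the cone leans inward, leaving a kink that real glass does not have. Although the wall is displaced by less than a millimetre, the crest and tail can drop by up to about 15 mm, probably because the flow is disturbed as it crosses the edge. Static volume estimates miss this.

**Check.** See whether the shoulder lies at the height of the junction.

**Remedy.**

1. Measure the maximum inner radius R, corner radius r and cone angle α from vertical.
2. Extend the base arc through 90° + α.
3. Start the cone at height r(1 + sin α) and radius R − r(1 − cos α).
4. Remesh, rerun with unchanged settings, and compare leading edge, crest and tail separately.

The crest should now match or lie up to about 3 mm low. The size of the fault is established for only one operating condition, so use your two runs to judge it for yours.

**Unlikely to help.** Modest changes to contact angle or surface tension do little, and water-like liquids do not need their thin wall film resolved.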